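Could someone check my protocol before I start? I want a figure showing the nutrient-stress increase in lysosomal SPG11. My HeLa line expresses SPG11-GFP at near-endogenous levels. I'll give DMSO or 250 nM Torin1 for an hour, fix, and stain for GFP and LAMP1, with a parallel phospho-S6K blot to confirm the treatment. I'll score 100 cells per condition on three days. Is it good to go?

**Best answer:** Many people would query overexpression of the tagged protein, but yours is close to native levels.

I'd look instead at the use of a blocked enzyme to imitate a state in which that enzyme normally leaves. Blocking one function leaves the other interactions running, and these can change the outcome. In the fly wing, depleting a receptor lets its ligand flood neighbouring tissue, while a signalling-dead receptor soaks the ligand up, although both block the pathway.

Your signalling-dead binder is mTORC1. It departs from lysosomes during starvation but is stuck there under Torin1, where it may keep other Rag-dependent proteins away. You would see SPG11 fall, and might report that nutrient stress removes it. The blot would give no warning, because S6K phosphorylation drops in both states.

In HeLa cells, an hour of mTOR inhibition takes AP-5/SPG11/SPG15 below the fed baseline, the opposite of starvation. That holds even though the competition explanation is unproven. Make an hour of actual starvation the treatment for your figure, and keep Torin1 and 200 ng/ml rapamycin as separately labelled comparisons. Add an mTOR stain to confirm dispersal in starved cells and puncta in drugged ones. Then count SPG11 puncta at a fixed threshold, including empty cells, and divide each mean by that day's DMSO mean.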